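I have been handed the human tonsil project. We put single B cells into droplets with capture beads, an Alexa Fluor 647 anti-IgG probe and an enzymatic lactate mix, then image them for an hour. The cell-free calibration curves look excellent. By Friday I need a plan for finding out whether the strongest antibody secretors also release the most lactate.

Those curves cannot reveal what living cells do. With lactate mix, many mouse B cells destroy this dye. Human cells might too, so I will run mine, including the most activated, with and without the mix. Bead-to-droplet ratios can hide fading, so I will track whole-droplet intensity every ten minutes and calculate percent loss as 100 × (first − lowest later)/first. Anything above the median plus three standard deviations of occupied, mix-free droplets has unmeasurable IgG. Dropping those cells could remove high lactate producers. I will report their fraction and, if it is large, take population IgG from the mix-free run.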